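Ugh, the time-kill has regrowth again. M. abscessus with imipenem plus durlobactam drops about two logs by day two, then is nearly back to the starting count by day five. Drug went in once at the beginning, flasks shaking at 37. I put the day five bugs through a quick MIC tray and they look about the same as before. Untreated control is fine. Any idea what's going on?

Most likely your drug has run out. Imipenem decays quickly in broth at 37 °C, so little will remain after a couple of days, and durlobactam can decay too. Survivors then regrow with an unchanged MIC.

1. Test for drug loss first. Run your single-dose flask beside one given fresh imipenem every 12 to 24 hours and durlobactam daily. Sample cell-free drug flasks at 0, 8, 24 and 48 hours by LC-MS or bioassay, and size the top-ups to the loss. Without measurements, spin down and resuspend daily in fresh drug medium, treating the control likewise. If regrowth disappears, you have your answer.
2. If counts plateau despite replenishment, suspect tolerant cells or clumps. Use a well-dispersed, log-phase inoculum and check for a ring of growth on the glass.
3. If counts still climb, look for a resistant subpopulation, which a quick tray can miss. Plate day zero and day five samples on fresh agar with and without the combination at four times the MIC, then retest any colonies on agar and in broth. Include durlobactam alone on agar, since resistance to it can barely shift a broth MIC.

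Make imipenem fresh or use single-use aliquots from minus 80 °C, and wash samples before plating so carryover doesn't exaggerate the kill. Your existing runs are still usable as single-dose experiments, but they don't show that sustained exposure fails.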